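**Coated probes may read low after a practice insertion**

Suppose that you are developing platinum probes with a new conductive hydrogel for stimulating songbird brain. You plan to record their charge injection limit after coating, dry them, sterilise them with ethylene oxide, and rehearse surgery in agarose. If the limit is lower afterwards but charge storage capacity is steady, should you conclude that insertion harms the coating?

**Diagnosis.** Those two readings cannot show that, because processing and insertion both lie between them. PEDOT/PVA-taurine on platinum rings loses some of its injection limit after drying and ethylene oxide alone, when tested in saline at 100 microseconds, and its storage capacity gives no early sign. Your hydrogel may do likewise. The essential fix is an extra measurement on sterilised, fully rehydrated probes before they enter the gel.

**Procedure**

1. Immerse newly coated probes in buffered saline for 24 hours. Collect impedance, storage capacity and injection limit at every site.
2. Obtain the limit with charge-balanced biphasic pulses of 100 microseconds per phase. Polarisation is the last voltage of the cathodic phase minus the access voltage. Find the current that takes it to −0.6 V against Ag/AgCl, multiply by phase width, and divide by geometric area.
3. Leave the probes to dry for no less than 24 hours, then sterilise and aerate them.
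4. Return them to saline for 24 hours and collect the same readings. These are your baseline.
5. Calculate a mean for each probe at each stage. Dividing the step 4 mean by the step 1 mean shows the effect of processing.
6. Advance test probes into 0.6% agarose at 2–6 mm/s. Retest them fully hydrated at the same pulse width, and compare with step 4.
7. Examine the whole probe under a microscope. Normal electrical readings can miss coating that has detached elsewhere.

**Interpretation.** A loss already present at step 4 arose before insertion, so altering your surgical technique will not prevent it. Passing the rehearsal does not rule out detachment in brain or establish safe charge there, so recheck polarisation after implantation. Investigate insertion only when it leaves visible damage or a further fall below the sterilised baseline.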